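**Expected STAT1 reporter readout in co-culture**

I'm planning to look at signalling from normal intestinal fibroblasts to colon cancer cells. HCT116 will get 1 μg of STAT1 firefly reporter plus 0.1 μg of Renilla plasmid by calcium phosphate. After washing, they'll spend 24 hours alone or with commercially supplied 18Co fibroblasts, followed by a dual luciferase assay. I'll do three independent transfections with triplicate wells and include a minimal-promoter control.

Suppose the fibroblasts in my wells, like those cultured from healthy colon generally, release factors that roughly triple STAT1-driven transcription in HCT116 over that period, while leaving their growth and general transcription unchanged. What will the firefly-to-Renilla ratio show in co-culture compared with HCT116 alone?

I start with what ends up in the lysate. Only the HCT116 cells were transfected, so the fibroblasts add protein but essentially no luciferase. With growth and general transcription unchanged, Renilla should stay steady while firefly follows STAT1 activity.

If the result were misleading despite good controls, one invisible cause would be the choice of 18Co, since no reporter control can show whether a single line represents normal fibroblasts. Here, though, the premise is that these cells behave like healthy colon fibroblasts generally. A peculiarity of the line therefore cannot change this prediction, although additional donors would help demonstrate that generality to others.

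I would next work back to the wash. Leftover calcium phosphate precipitate could transfect the fibroblasts, adding light from the wrong cells. To distort the ratio appreciably, they would have to express a sizeable fraction of the total luciferase. Fibroblasts of this kind transfect poorly and would encounter only residual DNA, whereas HCT116 received the full dose, so I expect their contribution to be negligible.

Finally, I wonder whether background firefly could compress the response. Some comes from the minimal promoter, and some is made before the fibroblasts arrive. Firefly luciferase turns over within hours, so little of that early enzyme should remain after a day. STAT1-independent expression would matter if it made up much of the baseline, but the minimal-promoter control will reveal that. As a rough illustration, a background of one fifth would turn a true tripling into a 2.6-fold rise.

I expect the firefly-to-Renilla ratio in co-culture to be roughly three times that of HCT116 alone, perhaps slightly less, with Renilla and the minimal-promoter ratio essentially unchanged. That would be a faithful readout of increased STAT1-driven transcription in the cancer cells.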